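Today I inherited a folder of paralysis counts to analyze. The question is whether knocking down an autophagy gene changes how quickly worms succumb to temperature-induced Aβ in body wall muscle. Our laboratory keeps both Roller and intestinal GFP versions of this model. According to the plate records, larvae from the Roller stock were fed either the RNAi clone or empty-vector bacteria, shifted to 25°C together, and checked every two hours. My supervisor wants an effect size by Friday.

I should compare RNAi directly with empty vector, as usual. I will plot the fraction still moving, read the time to 50% paralysis, and take RNAi minus vector for each run. I would need another control if one group had come from our GFP stock, since rol-6(su1006) strains paralyze later than GFP strains with the same construct and can appear protected. However, every plate here was set up from the Roller stock. The marker is identical on both sides of the subtraction, so I will report the difference without adjustment.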